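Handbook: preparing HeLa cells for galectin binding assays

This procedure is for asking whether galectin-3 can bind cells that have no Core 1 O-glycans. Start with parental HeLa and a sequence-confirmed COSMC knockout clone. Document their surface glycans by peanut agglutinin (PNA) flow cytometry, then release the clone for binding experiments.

1. Hold the clone until its staining has been evaluated. COSMC knockouts of HEK293 and SH-SY5Y stay weakly PNA-positive, and in HEK293 the homolog COSMC2 maintains that signal. HeLa may behave similarly, which sequencing COSMC cannot reveal.
2. Incubate parent and clone with neuraminidase at 100 mU/ml for one hour at 37 °C, because sialic acid hides Core 1 from PNA.
3. Stain with 0.2 μg/ml biotinylated PNA and fluorescent streptavidin. Include a tube without lectin, since a dim clone looks negative beside its parent.
4. Confirm that the parent is bright, which shows that the assay worked. If the clone overlaps the tube without lectin, release it with Core 1 recorded as "undetectable by PNA." Lectins cannot prove absence.
5. If the clone is dimly positive, stain a verified HeLa C1GALT1 knockout alongside it. These cells lack the Core 1 synthase and therefore define background.
6. Keep the clone if the two match. A brighter COSMC clone indicates leftover Core 1, without showing what sustains it, so run the galectin assays on the C1GALT1 knockout in that case.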